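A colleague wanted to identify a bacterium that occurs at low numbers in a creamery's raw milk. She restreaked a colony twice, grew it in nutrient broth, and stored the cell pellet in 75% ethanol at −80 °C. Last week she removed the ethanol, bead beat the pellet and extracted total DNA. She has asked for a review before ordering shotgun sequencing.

Sequence the total DNA she already has. Her pellet came from a purified colony grown in broth, so it contains no cow cells to compete for reads.

The advice would differ if she had stored the milk itself. Total DNA from milk is typically more than 95% host, and a scarce bacterium can be missed altogether. In that case, selectively lysing host cells and digesting their DNA before bead beating is the better starting choice, and it can work even after storage in ethanol. Here, isolation has already separated the bacterium from the host. Depletion would add handling and risk losing bacterial DNA with nothing to gain.

She should measure the DNA concentration, prepare an ordinary library and sequence it with her extraction blank. She can then classify the reads with Kraken2 and confirm the assignment with BLAST. To narrow the identification, she should map the reads to candidate genomes, divide the SNP count by the number of covered bases for each, and choose the lowest value. Her routine preparation was appropriate.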